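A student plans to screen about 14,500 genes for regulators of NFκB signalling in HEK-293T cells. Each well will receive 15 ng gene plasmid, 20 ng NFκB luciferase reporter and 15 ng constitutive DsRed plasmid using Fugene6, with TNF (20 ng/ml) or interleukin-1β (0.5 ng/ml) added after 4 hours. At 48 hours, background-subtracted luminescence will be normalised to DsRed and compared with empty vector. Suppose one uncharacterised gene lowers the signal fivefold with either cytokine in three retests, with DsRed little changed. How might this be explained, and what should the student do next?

TNF and interleukin-1β use different receptors and adaptors but converge on TAK1, IKK and NFκB, so a true inhibitor would most simply act at or below that convergence. However, both responses also share everything needed to make active luciferase, and DsRed controls for this only if the reporters reflect the same period.

They do not. Firefly luciferase has a cellular half-life of roughly 3 to 4 hours, so the 48-hour reading mostly reflects the last 6 to 10 hours of synthesis. DsRed persists for days and, depending on the variant, takes from under an hour to many hours to mature, so it records accumulated, earlier synthesis. Meanwhile, the test protein needs perhaps a day to build up.

Suppose DsRed is made steadily from 10 hours, matures in about 10 hours, and the gene cuts all expression by 85% from 32 hours. By harvest, four or five luciferase half-lives have passed and its signal is down about fivefold, whereas DsRed has fallen by only roughly 15 to 25%. Late toxicity or general suppression could thus reproduce the whole result. An effect specific to inducible transcription or luciferase stability could spare DsRed entirely. Among 14,500 overexpressed genes, such activities could readily rival or outnumber specific inhibitors, and retesting would reproduce them faithfully.

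The gene is therefore a reproducible suppressor of this reporter, but cannot yet be called an NFκB inhibitor. The student should next test it, on the same schedule and at several plasmid doses, against constitutive firefly luciferase and an unrelated inducible firefly reporter, such as a glucocorticoid or cAMP reporter, alongside viability. Similar suppression would indicate a general effect. If these are spared, brief cytokine stimulation followed by measurement of endogenous IL8 or NFKBIA transcripts, IκBα degradation and p65 nuclear entry in transfected cells would confirm and locate the inhibition.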